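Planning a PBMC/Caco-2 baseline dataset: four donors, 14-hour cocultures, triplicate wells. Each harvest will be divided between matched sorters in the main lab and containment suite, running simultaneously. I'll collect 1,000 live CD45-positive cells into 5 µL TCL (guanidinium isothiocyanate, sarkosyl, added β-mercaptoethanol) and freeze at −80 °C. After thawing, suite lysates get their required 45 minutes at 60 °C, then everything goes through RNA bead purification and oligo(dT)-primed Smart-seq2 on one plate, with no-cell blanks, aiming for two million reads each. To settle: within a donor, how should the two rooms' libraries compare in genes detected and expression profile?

I'll follow a transcript through. Its cell leaves a shared harvest and waits about equally long in either room, since the matched sorters run simultaneously. Any stress response should therefore be shared. On landing in TCL, the cell lyses, transcription stops, and guanidinium and β-mercaptoethanol disable its RNases. A thousand droplets add roughly 1 to 4 µL, depending on the nozzle, which should leave the mixture denaturing.

After thawing, the suite transcript spends 45 minutes at 60 °C. Could it break? That would matter, because oligo(dT) priming recovers only sequence still attached to the poly(A) tail. But with RNases disabled, I'm left mainly with chemical hydrolysis, which is slow at this temperature near neutral pH with little free magnesium. Losing many genes would require widespread cleavage, whereas I expect occasional nicks, mostly in long transcripts. With 1,000 cells, most detectable genes have many copies to spare. The transcript then joins its unheated counterparts for the same cleanup and amplification.

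I expect the two rooms' libraries to match closely within each donor, with similar numbers of genes detected at equal depth and expression differences about the size of those between replicate wells. Heated samples might show slightly more 3′ bias, but I would run the plan as written.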